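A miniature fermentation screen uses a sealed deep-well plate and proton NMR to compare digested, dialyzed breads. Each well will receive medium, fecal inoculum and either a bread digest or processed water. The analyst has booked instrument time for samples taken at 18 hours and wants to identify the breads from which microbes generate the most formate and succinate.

Collect a sample from every well right after inoculation, spin it down and freeze the supernatant for NMR.

1. Why are these extra spectra needed?

Bread acids may persist through dialysis, and NMR cannot distinguish them from newly made acids. Water wells reveal nothing about that contribution.

2. How is each bread scored?

Calculate final minus initial concentration for each well and acid, then subtract the average change in the water wells.

3. What if formate ends above the water wells but below its own starting level?

It underwent net consumption, although the final spectra alone would suggest production.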